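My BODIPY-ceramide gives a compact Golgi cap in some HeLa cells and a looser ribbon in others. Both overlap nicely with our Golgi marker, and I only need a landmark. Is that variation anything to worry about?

No, that's normal. The HeLa Golgi ranges from a compact cap to an extended ribbon depending on cell cycle stage, spreading and viewing angle. Since both patterns overlap your Golgi marker, the dye is doing its job as a landmark.

Keep your labeling conditions as they are and outline the Golgi in each cell individually, rather than using a region of fixed size. A short z-stack helps catch ribbons that leave the focal plane, and it's worth skipping rounded mitotic cells, whose Golgi naturally disperses.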